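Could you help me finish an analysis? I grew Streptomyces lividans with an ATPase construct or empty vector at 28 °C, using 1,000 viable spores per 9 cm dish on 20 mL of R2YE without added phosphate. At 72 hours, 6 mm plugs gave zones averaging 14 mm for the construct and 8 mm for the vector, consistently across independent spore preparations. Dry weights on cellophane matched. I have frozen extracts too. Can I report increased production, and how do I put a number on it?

Yes, the ordinary comparison is appropriate here.

These assays can mislead when plates receive something like 10⁵ spores. Such crowding can make the control produce antibiotics, probably through starvation, so its zones catch up with those of an ATP-drained strain even while their chemistry differs. You used 1,000 spores, and your control clears little beyond the plug. That masking is absent, and you have no reason to redesign the experiment.

1. Average the plugs within each plate, then summarize by independent spore preparation. Plugs from one dish are not separate biological replicates.
2. Calculate the construct-minus-vector difference for each matched run, and report its mean and confidence interval. Your current mean, Δd, is 6 mm.
3. Make a twofold dilution series of the engineered strain's extract. Assay it with the same indicator, agar depth and incubation, covering diameters from 8 to 14 mm.
4. Fit d = a + b·log₁₀(C), where C is relative concentration. Inspect the low end carefully, because your control zones are close to the plug size.
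5. Calculate the approximate ratio as 10^(6/b), with b in millimetres. Carry the uncertainty in both the difference and the slope into the result. Dividing 14 by 8 would not give a concentration ratio.
6. State that the conversion assumes similar active compounds. If you want to say which compounds rose, compare mycelium and agar extracts on a single LC-MS instrument.
7. Present the dry weights alongside the zones, since they argue against extra growth as the explanation.

Report increased antibacterial output under these conditions, giving the inoculum, medium volume and sampling time. Results on ATP drain and plating density are mixed across labs, so check the control again whenever you change strain or medium. For the present data, go ahead with the calculation.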